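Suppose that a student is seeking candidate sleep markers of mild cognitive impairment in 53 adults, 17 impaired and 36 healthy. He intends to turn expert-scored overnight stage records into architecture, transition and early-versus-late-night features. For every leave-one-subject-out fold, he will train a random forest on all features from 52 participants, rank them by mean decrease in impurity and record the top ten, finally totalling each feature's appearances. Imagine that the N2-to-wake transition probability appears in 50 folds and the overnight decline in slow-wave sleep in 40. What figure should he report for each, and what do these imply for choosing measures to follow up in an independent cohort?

Any two leave-one-out training sets share 51 of their 52 participants. The counts therefore measure how well a ranking survives removing one person and refitting the forest. They are not 53 independent replications, but they are a reasonable basis for a shortlist that will be tested in new people.

Does the arbitrary cutoff of ten matter? It would if the aim were to declare exactly which features are markers, since those ranked near tenth move in and out of the list. Here, a looser cutoff could only raise both counts, while a stricter one could lower them, probably affecting slow-wave decline first. Neither changes the fact that both rank highly in most fits, which is enough to nominate them. He should simply state the cutoff used.

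He should report top-ten selection frequencies of **50/53, or 94%, for N2-to-wake transition probability** and **40/53, or 75%, for overnight decline in slow-wave sleep**. These percentages describe ranking stability within this sample, rather than diagnostic accuracy or the probability of replication.

Both measures merit follow-up, with N2-to-wake probability as the more consistently selected candidate and slow-wave decline as the second. He should fix their definitions, take the expected direction of each effect from the present group differences, and specify both in advance for testing in the independent cohort.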